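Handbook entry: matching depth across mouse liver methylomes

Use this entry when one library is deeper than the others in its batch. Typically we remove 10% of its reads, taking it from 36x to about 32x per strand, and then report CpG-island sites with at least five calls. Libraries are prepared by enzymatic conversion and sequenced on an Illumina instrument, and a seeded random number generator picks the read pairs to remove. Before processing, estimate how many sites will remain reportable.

Each call in these data comes from a sequenced base, with protected cytosines read as C and converted ones as T. Removing a read pair removes its calls regardless of how clear they were. Site-specific dropout is a concern when calls are discarded by confidence, as in many nanopore pipelines, because the same sites can fail in read after read. Here a random number decides, so ordinary thinning is the correct model.

1. Tabulate usable calls N at each island site in the full library. Starting from real counts captures any unevenness from library preparation.
2. Model the retained count as Binomial(N, 0.9), because every pair has the same chance of staying. Count overlapping mates once, since they come from one molecule.
3. Sum the probability of retaining at least five calls over all sites. This gives the expected number of reportable sites.
4. Subsample and record the seed, so that others can reproduce the result.

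Add no special allowance for islands. The new losses will fall almost entirely on sites that were already close to five calls.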